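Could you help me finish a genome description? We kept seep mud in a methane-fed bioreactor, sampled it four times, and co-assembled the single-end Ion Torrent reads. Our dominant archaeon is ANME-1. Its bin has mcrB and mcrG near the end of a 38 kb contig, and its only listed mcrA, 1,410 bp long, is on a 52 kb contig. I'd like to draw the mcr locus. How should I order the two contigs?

Hold off on joining them, because they may hold different mcrA genes. Some ANME-1 have a 1.7 kb operon copy and a very similar, isolated copy near 1.4 kb. Short reads from any instrument can fail to resolve such a repeat, leaving an operon remnant that never gets annotated.

Start by extracting the DNA between mcrG and its contig end. Search it against full-length ANME-1 McrA in all six frames, or use nucleotide alignment if it is tiny. Your protein file cannot show an uncalled fragment.

Next, check that the 1,410 bp gene has sequence on both sides, and look there for XerC/XerD-type integrases. Align it and any remnant to a complete mcrA. Shared positions with different neighbors indicate two loci, whereas complementary pieces at contig ends could be one gene. Check junction reads, the assembly graph, and both contigs' coverage and taxonomy.

If you find the remnant and the integrases, draw a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA. Few assembled genomes document this layout, so confirm yours by PCR or long reads.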